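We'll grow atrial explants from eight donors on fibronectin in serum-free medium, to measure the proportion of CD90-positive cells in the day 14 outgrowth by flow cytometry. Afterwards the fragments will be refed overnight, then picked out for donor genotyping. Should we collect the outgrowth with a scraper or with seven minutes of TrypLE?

Digesting a dish that then goes back into the incubator can cause trouble, because enzymes take more than the cells. In serum-free explant cultures, TrypLE probably removes fibronectin too, so subsequent harvests can fail unless the dish is recoated at 10 µg/mL.

Your dishes may well lose their grip, but that matters only if you need more outgrowth. Your measured cells will have grown before any digestion, and a fragment has the same genotype whether it sticks or floats.

Use TrypLE, since scraping tends to give clumps and damaged cells. Rinse with calcium- and magnesium-free saline, incubate at 37°C until the cells lift, then dilute, collect and stain. Simply refeed the fragments until morning.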